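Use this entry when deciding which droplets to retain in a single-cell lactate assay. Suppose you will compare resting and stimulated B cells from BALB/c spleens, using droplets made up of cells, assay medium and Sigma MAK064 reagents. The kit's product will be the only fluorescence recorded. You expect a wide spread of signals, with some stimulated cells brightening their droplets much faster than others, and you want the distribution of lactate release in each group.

Apply the ordinary quality checks and keep the full range of cells. Extra screening is needed when this kit is combined with an Alexa Fluor 647 IgG probe. That dye fades in many droplets containing live mouse B cells, making IgG unmeasurable, and throwing out those droplets skews the sample toward lower lactate release.

These droplets contain no such probe. There is no IgG signal to lose, and no cell will be rejected for fading, so that bias has no way to enter. Use the standard procedure.

1. Prepare droplets with known lactate concentrations, including a blank, in the same medium and reagent mix as the samples. Cover the range that you expect from stimulated cells.
2. Wash the cells and keep the interval before encapsulation short and consistent, so that little lactate builds up in the shared suspension.
3. Image standards and samples at regular intervals with identical settings, temperature and timing from reagent mixing.
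4. Select droplets containing exactly one cell. Exclude those that merge, shrink or are tracked incorrectly, using the same rules for both groups.
5. Convert fluorescence to concentration with standards of the same reaction age. Subtract the concentration in empty droplets from the same chamber to remove background lactate.
6. Multiply the corrected concentration by droplet volume, and fit the amount against time within the calibrated range. The slope is the cell's release rate.
7. If a droplet rises beyond the calibrated range, use its earlier frames. Where too few remain, report it as above range, so that fast producers are still counted.

A wide spread is no reason in itself to remove cells, since differences between cells are what the assay is meant to capture. Summarize the rates for each mouse, and compare the resting and stimulated distributions without any fading correction or additional kit-free run.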